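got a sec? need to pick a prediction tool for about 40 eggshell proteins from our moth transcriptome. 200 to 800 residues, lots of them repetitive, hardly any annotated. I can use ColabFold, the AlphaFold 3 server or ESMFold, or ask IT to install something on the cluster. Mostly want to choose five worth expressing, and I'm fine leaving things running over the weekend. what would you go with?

I'd use ColabFold. Forty proteins of that size is a manageable weekend batch, and it lets you supply your own alignments, which matters because moth eggshell proteins are often thinly represented in the databases. Free Colab sessions disconnect, so save to Drive as you go, or use LocalColabFold if IT can install it promptly.

First check that the transcripts encode complete proteins, since repeats often misassemble, and remove signal peptides with SignalP. Run monomers with five models and three recycles, without templates or relaxation. Where alignments are shallow, add homologues from your transcriptome and other Lepidoptera, then rerun. Check coverage along each sequence too, because the default MMseqs2 search can leave low-complexity repeats almost unaligned, and they then tend to appear as coil. Before dropping a candidate for that, rerun it with a Jackhmmer alignment (UniRef90, small BFD and MGnify, repeats unmasked). Any new fold is tentative, since AlphaFold2 can invent solenoids for repeats.

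Rank by the best domain, because whole-protein averages penalise anything with floppy arms. Look for roughly 80 or more residues with pLDDT above 70, low PAE within that region and agreement between models. Put those domains through Foldseek and the sequences through InterProScan for clues to function. Low confidence in the repeats is expected and doesn't mean they won't express.

ESMFold is better for a same-day first look, while the AlphaFold 3 server is a useful second opinion on your top ten or for testing complexes, though it can draw spurious helices in disordered regions.

Choose your five from different families, favouring abundant transcripts, and count the cysteines before ordering. Chorion proteins can be rich in them and may need secretion or a strain such as SHuffle.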